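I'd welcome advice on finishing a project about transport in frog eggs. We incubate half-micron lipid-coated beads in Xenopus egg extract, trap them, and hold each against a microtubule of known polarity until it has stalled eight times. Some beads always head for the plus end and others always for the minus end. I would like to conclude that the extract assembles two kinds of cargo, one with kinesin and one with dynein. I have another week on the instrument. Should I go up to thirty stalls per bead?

Spend the week reorienting beads. Extra stalls keep reporting on the motors already facing the microtubule, so beads with both motors could produce exactly your two classes.

After a few stalls, move the bead well above the coverslip, shutter the laser briefly to let it rotate freely, catch that same bead, and retest it on the same microtubule. Do this repeatedly, counting each landing with activity as one observation. Truly separate cargo types will never switch direction, whereas a clear switch shows both motors. Your existing records establish only the direction in one orientation.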